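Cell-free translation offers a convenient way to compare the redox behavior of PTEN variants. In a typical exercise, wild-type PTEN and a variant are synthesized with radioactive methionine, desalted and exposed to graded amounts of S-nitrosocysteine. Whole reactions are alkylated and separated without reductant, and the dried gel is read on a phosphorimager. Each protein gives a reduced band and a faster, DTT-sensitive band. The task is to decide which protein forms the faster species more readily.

The conventional band ratio answers this question. Obtain an exposure within the imager's linear range, subtract local background from both bands, and calculate 100 × fast/(fast + slow) for each lane. Plot this percentage against dose for both proteins, including untreated reactions and independent repeats. The protein whose curve rises at lower doses forms the shifted species more readily.

The calculation requires that both forms give the same signal per molecule. Immunoblots of PTEN exposed to S-nitrosocysteine can violate this requirement, because an antibody may overlook oxidized protein and make the ratio falsely low. In this exercise, the signal comes from radioactive decay, and no antibody is used either to collect or to detect the protein. A molecule carries the same label whatever the state of its cysteines, so the requirement is met.

Differences in translation yield also cancel, since each lane supplies its own denominator. As with any mobility assay, the result covers only those modifications that shift the band.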